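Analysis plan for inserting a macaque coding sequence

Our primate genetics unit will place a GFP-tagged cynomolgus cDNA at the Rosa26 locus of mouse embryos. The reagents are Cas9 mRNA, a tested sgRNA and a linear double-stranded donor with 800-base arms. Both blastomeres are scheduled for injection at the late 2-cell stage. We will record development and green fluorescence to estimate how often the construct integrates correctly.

Injection should proceed at the late 2-cell stage, 45–48 hours after hCG. That timing becomes a liability when the embryos themselves are cynomolgus, for which zygotes are the better default and each cleavage through four cells lowers success. Here only the cDNA comes from a monkey. Repair takes place in a mouse embryo, where the planned stage gives about double the zygote rate.

The solution will hold 100 ng/µl each of donor, Cas9 mRNA and CasRx mRNA, together with 50 ng/µl each of the sgRNA and three Polq guides. The CasRx components curb an end-joining pathway that competes with donor-directed repair. Their benefit varies by locus, and their genomic safety is only lightly documented.

Every batch will therefore contribute embryos to a control-guide group, and treatment effects will be estimated within batches across a minimum of three sessions. We will report green blastocysts as a proportion of all injected embryos, assay Polq by quantitative RT-PCR, and read both insertion junctions by sequencing. The schedule needs no amendment.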